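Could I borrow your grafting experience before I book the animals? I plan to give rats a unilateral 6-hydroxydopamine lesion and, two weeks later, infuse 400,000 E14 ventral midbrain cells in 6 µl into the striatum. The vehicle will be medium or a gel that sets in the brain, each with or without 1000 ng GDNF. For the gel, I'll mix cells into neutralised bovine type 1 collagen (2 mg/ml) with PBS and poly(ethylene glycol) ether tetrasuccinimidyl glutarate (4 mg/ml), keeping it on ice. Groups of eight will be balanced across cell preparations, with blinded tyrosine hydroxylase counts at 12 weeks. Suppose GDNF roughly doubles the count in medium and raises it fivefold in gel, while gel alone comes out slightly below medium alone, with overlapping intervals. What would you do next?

I first wonder whether the vehicles deliver equal numbers of live cells. Cells settle in medium, while the succinimidyl crosslinker can react with their surfaces in the gel. Either could shift the baseline, but both should largely cancel when I compare each vehicle with and without GDNF. Since the baselines are similar, a depressed denominator cannot plausibly turn twofold into fivefold.

Would GDNF itself spoil that cancellation by quenching the crosslinker? A microgram supplies roughly half a nanomole of amines against roughly ten nanomoles of reactive ester, assuming a 10 kDa PEG, so I doubt it, provided the stock is free of carrier protein and amine buffer. GDNF could also raise tyrosine hydroxylase expression without saving neurons, but a single dose should be long gone by week 12.

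I would take the result as the gel making GDNF more effective, probably through local retention, with no demonstrated benefit or harm from gel alone. I would keep all four groups, test the vehicle-by-GDNF interaction on log counts, and compare the two GDNF groups directly, expecting roughly a twofold advantage. Next I would measure GDNF retention over the first days, and check that the extra neurons improve striatal innervation and motor recovery.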